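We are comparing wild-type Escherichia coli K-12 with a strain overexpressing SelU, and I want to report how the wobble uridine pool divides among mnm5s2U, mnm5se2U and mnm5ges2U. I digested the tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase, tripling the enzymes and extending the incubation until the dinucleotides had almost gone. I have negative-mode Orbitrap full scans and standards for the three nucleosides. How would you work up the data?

The detail that catches my eye is that you pushed the digestion until the dinucleotides faded. Their cleavage apparently also produces an unidentified form of each target, 154 Da above the nucleoside. Its share need not match across targets, so omitting it could distort your percentages.

Reprocess the complete chromatograms for the free, heavier and dinucleotide ions, respectively:

- For mnm5s2U, use 302.081, about 456.1 and 608.106.
- For mnm5se2U, use 350.026, about 504.0 and 656.051.
- For mnm5ges2U, use 438.206, about 592.2 and 744.232.

Allow ±0.2 initially for the middle values. Verify hits through isotope patterns, base fragments and an enzyme-only control. For each target, add up area divided by response factor for all three forms, labeling equal-response estimates semiquantitative.

Only one laboratory's qualitative evidence describes these products, so test whether your totals survive changes in dose and incubation. Ideally, digest a known amount of modified oligonucleotide too, because nucleoside spikes miss cleavage losses. Should large extra peaks defy calibration, withhold the percentages and report lower bounds or validate another digestion.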